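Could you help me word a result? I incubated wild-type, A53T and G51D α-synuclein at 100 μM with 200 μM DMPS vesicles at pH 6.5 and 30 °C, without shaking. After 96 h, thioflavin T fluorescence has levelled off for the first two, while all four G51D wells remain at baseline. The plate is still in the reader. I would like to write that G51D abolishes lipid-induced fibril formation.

Your readings cover only 96 h, and G51D on DMPS can stay silent for about 200 h before becoming some fifty times brighter than wild type. Your apparent negative could finish on top, so hold that sentence. Continue every well to at least 400 h, with 600 h available. Check now that wild type occupies under 1% of full scale, and restart at lower gain otherwise. Set up parallel wells for circular dichroism at 0, 200, 400 and 600 h, adding electron microscopy at the last three, because fibrils can remodel while fluorescence holds steady.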